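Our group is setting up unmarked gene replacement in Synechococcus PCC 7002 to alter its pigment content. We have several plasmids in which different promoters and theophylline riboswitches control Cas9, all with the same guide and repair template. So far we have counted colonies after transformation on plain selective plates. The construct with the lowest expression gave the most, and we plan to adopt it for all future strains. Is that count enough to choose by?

That count reflects survival before induction. Editing also requires enough induced Cas9 to clear every chromosome copy, which your winner may lack. Edited colonies equal cells plated times survival times the edited share, so plate with and without theophylline, genotype survivors, and rank adequately transforming constructs by yield = fraction surviving × fraction fully edited. Include Ptrc with its 5′ UTR, constant region and riboswitch B, a strong, tight combination suited to Synechocystis, where PconII underperforms and C leaks. Transfer is unproven, so compare locally. Curing through PnrsB and LVA-tagged MazF also needs the matching nickel regulators.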